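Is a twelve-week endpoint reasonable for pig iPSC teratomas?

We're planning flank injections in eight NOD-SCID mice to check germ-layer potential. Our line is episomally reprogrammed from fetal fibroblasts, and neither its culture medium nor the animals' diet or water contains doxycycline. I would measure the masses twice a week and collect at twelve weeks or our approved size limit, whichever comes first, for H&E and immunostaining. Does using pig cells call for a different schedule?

Best answer: Your schedule is reasonable for these cells.

The case where I would change it is a pig line that needs doxycycline-induced reprogramming factors to stay undifferentiated. Those tumors can dwindle within days of the drug being stopped, even after many weeks of growth, although experience of this is informal and limited to one line. With cells like that, you establish the tumors on doxycycline, measure daily after removing it, and collect within about a week if they get smaller.

Your cells are grown and grafted without doxycycline. They never go through a withdrawal, so that reason for an early harvest doesn't apply, and cutting the assay short would just give the tissue less time to mature.

At collection, look for recognizable derivatives of ectoderm, mesoderm and endoderm on H&E, support them with lineage stains, and confirm that the structures you score are porcine, since host tissue grows into these masses. Go ahead with your twice-weekly measurements and harvest at twelve weeks or the size limit.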